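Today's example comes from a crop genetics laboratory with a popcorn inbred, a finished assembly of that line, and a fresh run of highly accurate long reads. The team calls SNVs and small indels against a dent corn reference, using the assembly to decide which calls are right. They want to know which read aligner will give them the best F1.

Nearly everyone reaches for repeat-aware Winnowmap2 and a confidence mask. Yet popcorn sequence with no dent counterpart still yields reads, and these invade the scored regions with excellent mapping quality. The resulting errors can exceed those from polyploidy. Expect plain minimap2 to come out ahead, despite parity in humans, but compare them yourself, since few genomes support this. To expose the cause, simulate popcorn reads at tenfold and thirtyfold coverage. Call variants before and after discarding reads with half or fewer of their bases from one-to-one regions. If mismapping is responsible, precision returns and deeper coverage stops hurting.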